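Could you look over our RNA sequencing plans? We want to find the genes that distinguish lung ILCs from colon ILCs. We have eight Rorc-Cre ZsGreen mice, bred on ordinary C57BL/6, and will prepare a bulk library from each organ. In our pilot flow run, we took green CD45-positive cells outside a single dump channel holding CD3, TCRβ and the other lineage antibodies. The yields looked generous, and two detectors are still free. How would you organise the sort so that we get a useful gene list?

Rorc fate mapping labels αβ T cells as well as ILCs, and activated T cells can lose most surface CD3 and TCRβ while keeping CD5 high. They may constitute roughly 40–80% of your pilot gate. Since their share can differ between organs, your gene list could largely reflect unequal T cell content.

Give one free detector to CD5, because dim cells are harder to resolve in a shared dump. Gate live, single, CD45-positive, dump-negative, ZsGreen-positive cells, and then display CD5. Position the boundary with a fluorescence-minus-one control and each sample's T cells. Send only the CD5-negative fraction for sequencing.

The range I quoted comes from little evidence, so record the CD5-positive fraction, f, for every mouse and organ. Budget for your apparent yield multiplied by (1 − f), and include the plots in your report.

Before making libraries, sort both fractions and measure Trac and Trdc by quantitative PCR alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac in the discarded fraction would support T cell identity, though it would not prove receptor rearrangement.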